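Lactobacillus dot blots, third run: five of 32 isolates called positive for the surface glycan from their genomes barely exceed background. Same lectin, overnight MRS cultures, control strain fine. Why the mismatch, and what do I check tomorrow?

Most likely those five carry the genes but make little of the glycan in overnight MRS. A genome call only shows capacity, and lactobacillus surface polysaccharides vary with growth phase and carbon source. With the same result over three runs and a good control, a general reagent failure is unlikely.

The next possibility is that the glycan is present but the lectin can't reach it, because an S-layer or other polysaccharide covers it, or because it is shed and lost in the washes. Third, the calls may be too generous. A broken glycosyltransferase can abolish production, while a different transferase or added acetyl group can change what the lectin sees. Finally, slimy or clumping strains often pellet and stick poorly, so you may simply have fewer cells on those spots.

Tonight, start the five, your control and a known negative. Tomorrow, keep some overnight culture and subculture the rest to mid-log, around OD600 0.5. Wash in PBS, adjust to OD 1 and spot 2 µl of a twofold series. For each strain, compare log cells, overnight cells, spent supernatant and cells treated with 5 M LiCl for 30 minutes and washed, which strips S-layers. Stain a duplicate membrane for protein to check loading. Include an uninoculated MRS spot, since yeast extract contains mannans that bind some lectins, and block with BSA or a glycoprotein-free blocker rather than milk.

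Signal in log cells points to growth phase, so standardise your harvest. Signal after LiCl suggests masking, and supernatant signal above the medium blank suggests shedding. Confirm any recovered signal by competing it with the lectin's inhibitory sugar.

While the blots incubate, compare the five clusters with those of your positives for frameshifts, insertion sequences, missing genes and contig breaks, starting with the priming glycosyltransferase.

If everything stays blank and the clusters look intact, try another carbon source and RT-qPCR, then monosaccharide analysis of extracted polysaccharide. Until then, record them as "cluster present, lectin negative".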